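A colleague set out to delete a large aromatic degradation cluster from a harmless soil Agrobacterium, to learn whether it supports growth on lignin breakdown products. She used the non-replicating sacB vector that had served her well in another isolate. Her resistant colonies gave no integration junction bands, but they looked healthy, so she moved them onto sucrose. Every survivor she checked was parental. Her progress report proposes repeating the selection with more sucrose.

The repeat is unlikely to help. Success in another isolate does not guarantee integration here, and sucrose cannot resolve an integrant that never formed. She should switch to a replicating donor, allowing more opportunities for exchange. Its arms should enclose an excisable resistance-GFP cassette, while its backbone carries sacB and a red marker. After overnight growth without selection, she should plate on sucrose plus the cassette's antibiotic and keep colonies showing only green. This approach is not widely tested, so PCR from beyond both arms must confirm replacement before she excises the cassette.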